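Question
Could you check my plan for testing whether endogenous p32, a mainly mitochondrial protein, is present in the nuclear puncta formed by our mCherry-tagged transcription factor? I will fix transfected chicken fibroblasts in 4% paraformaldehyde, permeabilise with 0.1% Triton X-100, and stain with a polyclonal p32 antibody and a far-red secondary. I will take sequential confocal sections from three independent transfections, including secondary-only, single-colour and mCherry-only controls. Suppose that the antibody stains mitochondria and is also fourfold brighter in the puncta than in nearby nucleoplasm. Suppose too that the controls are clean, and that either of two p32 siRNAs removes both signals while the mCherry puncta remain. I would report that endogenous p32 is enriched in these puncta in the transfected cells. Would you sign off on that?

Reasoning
The claim depends on the far-red signal being p32, and on that p32 having been in the puncta before staining. In the living cell, most of the protein is mitochondrial, and any nuclear pool meets the tagged factor. Paraformaldehyde then crosslinks proteins in place before Triton opens the membranes. Mitochondrial p32 escaping and sticking to puncta would be a serious concern if detergent came first, but this order makes it unlikely. Fixation can alter the appearance of condensates, though nothing here suggests that it created a fourfold enrichment of a second protein.

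The primary antibody arrives next. A polyclonal could recognise the transcription factor or mCherry, or simply stick to a dense protein assembly, and a secondary-only control would miss all of these. The knockdowns address them directly. The puncta remain, still offering the same tagged protein and dense surface, yet their staining disappears along with the mitochondrial signal. Two separate siRNAs make a shared off-target effect improbable, and the result also supports recognition of the chicken protein.

At the microscope, bright mCherry could leak into the far-red channel. Sequential acquisition and clean single-colour controls argue against this, as does the loss of far-red signal from puncta that are still red. Mitochondria above or below the nucleus could contribute stray light, but they would not readily produce enrichment that matches the puncta in confocal sections and exceeds the adjacent nucleoplasm fourfold. The mCherry-only control gives no sign that the tag alone redistributes p32.

What remains is that overexpression may create the puncta, and that p32 may be recruited through RNA or another partner. Neither contradicts the proposed sentence, which is confined to these puncta in transfected cells and asserts no direct binding, function or behaviour at native levels of the factor. Three independent transfections provide reasonable replication for that observation.

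The evidence supports the wording with high confidence, and no further control is needed. The statement that endogenous p32 is enriched in these puncta in the transfected cells can be signed off.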